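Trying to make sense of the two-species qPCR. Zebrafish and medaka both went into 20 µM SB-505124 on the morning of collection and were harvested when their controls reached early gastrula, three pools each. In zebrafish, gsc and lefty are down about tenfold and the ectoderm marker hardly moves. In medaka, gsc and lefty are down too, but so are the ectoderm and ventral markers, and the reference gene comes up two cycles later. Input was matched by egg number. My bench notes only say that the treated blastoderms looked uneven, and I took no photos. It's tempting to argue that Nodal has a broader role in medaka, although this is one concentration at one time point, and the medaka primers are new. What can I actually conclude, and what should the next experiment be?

The zebrafish result fits selective Nodal inhibition, but the medaka result can't yet support a broader role. My best bet is that those embryos were dying from being dosed too early. On the morning of collection they were probably still cleaving, and unlike zebrafish, medaka can disintegrate if given SB-505124 before the blastula stage. Every lineage fell, the blastoderms looked uneven, and two cycles means roughly fourfold less reference transcript per egg. The high dose, developmental delay or poorer RNA recovery could also contribute. New primers alone wouldn't readily explain a shift confined to treated samples.

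First, check whether the drops survive normalization. Markers that moved about two cycles are simply tracking the reference. If gsc and lefty fell much further, there may be a specific response underneath. Check the yield and integrity of any leftover RNA too.

Then I'd do the following:

1. Validate the primers with a dilution series, looking for 90 to 110% efficiency, single melt peaks and clean no-RT controls.
2. Treat medaka with 0, 1, 2.5, 5, 7.5, 10 and 20 µM at matched DMSO, using three independent pools of about 20. Wait until they are blastulae (stages 10 to 11, roughly 6 to 8 hours at 28 °C), when 7.5 µM should be enough. Add cleavage-stage arms at 7.5 and 20 µM to separate timing from dose.
3. Photograph and score them before treatment, a few hours in and at harvest. Stain a few with DAPI to look for reduced cell numbers or fragmented nuclei, and raise siblings to late somite stages, looking for intact embryos with missing somites and often cyclopia.
4. Harvest intact embryos when controls reach early gastrula and again about two hours later, to reveal delay. Use equal RNA input and two or three reference genes.

If some condition lowers gsc and lefty while sparing early morphology and the other markers, the original result was probably toxicity. If the other markers still fall in healthy, stage-matched embryos, the idea deserves pursuing with in situs and an independent block, such as lefty mRNA, because SB-505124 also inhibits Activin and TGF-beta receptors.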